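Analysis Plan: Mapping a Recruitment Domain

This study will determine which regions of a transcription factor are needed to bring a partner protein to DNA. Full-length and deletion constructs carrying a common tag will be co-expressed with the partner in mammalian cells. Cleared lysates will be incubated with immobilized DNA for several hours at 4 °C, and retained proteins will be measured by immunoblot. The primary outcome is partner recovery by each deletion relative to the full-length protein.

Recovery reflects binding only if the constructs persist through incubation. A deletion may be preferentially degraded despite chilling and conventional inhibitors, which largely spare the proteasome. Its missing region would then be wrongly scored as necessary.

All lysates, including controls, will therefore receive freshly added MG-132 at 20 µg/mL with the protease and phosphatase inhibitors. Dilution and binding buffers will match. As this precaution has little supporting evidence and no established minimum dose, a pilot against DMSO will determine whether it is retained.

Unfractionated reactions, including beads, will be blotted when binding starts and ends. A comparison will proceed only when the end-to-start ratio is near one for both constructs and the partner. Failures will be repeated with shorter binding or revised inhibitors, since normalization cannot compensate for extensive bait loss.

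The DNA will carry a site configuration confirmed to support recruitment. Because constructs may shift partner abundance, every input will be measured, and the following score will be compared at similar bait recovery:

Score = (bound partner / input partner) − (the same ratio in the partner-only control).

Widely differing inputs will prompt a repeat with equal additions of separately expressed partner.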